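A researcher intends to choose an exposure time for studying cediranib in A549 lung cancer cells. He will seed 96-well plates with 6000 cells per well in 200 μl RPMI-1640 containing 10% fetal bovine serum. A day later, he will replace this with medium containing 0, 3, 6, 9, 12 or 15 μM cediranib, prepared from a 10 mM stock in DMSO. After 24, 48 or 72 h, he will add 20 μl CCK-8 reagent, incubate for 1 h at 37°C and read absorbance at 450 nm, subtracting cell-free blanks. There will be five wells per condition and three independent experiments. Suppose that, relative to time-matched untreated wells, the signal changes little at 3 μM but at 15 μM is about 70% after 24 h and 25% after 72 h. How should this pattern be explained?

Because the solvent concentration rises with dose, DMSO could in principle mimic a drug response. However, 15 μM from a 10 mM stock contains only 0.15% DMSO, and 3 μM contains 0.03%. A549 cells generally tolerate these levels well, and a 75% loss of signal would be expected to need concentrations roughly ten or more times higher. Matching DMSO across wells is sensible, but the solvent is not a credible explanation.

A second consideration is that CCK-8 measures total reducing activity relative to controls that keep growing, so a falling percentage need not mean that cells are dying. With a doubling time of roughly one day, complete arrest would give about 50% at 24 h and 12.5% at 72 h. The observed 70% and 25% could therefore arise from sustained slowing of growth, with or without some death. Controls may approach confluence by 72 h, but that would tend to understate the inhibition and would not create it.

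The pattern is best explained as a real concentration- and time-dependent inhibition of A549 growth or viability by cediranib, with the gap from the controls widening as exposure continues. The half-maximal concentration lies above 15 μM at 24 h and between 3 and 15 μM at 72 h. These levels far exceed those needed to inhibit VEGF receptors, so the effect should not be assigned specifically to that target. A 72 h exposure gives the clearest response, with 48 h a reasonable choice if it already spans 50% inhibition. A claim of cell killing would require a direct death assay.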